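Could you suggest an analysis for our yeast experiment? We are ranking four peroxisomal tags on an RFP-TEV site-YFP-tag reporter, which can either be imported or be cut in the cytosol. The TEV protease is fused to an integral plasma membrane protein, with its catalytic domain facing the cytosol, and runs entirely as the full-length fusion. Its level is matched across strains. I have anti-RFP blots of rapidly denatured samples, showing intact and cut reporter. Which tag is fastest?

Your blots should answer that. Band ratios become misleading when a soluble protease can accompany its folded substrate into the peroxisome and continue cutting there, as free TEV probably does. In that case you would need to image where RFP ends up. Your protease is held in the plasma membrane and is not shedding a soluble form, so it cannot travel with the cargo. Imported reporter stays intact.

I would proceed as follows.

1. Confirm that the exposures are in the linear range, and subtract the background from each band.
2. Calculate intact/(intact + cut) for every lane. Your antibody sees one RFP in either species, so this estimates the share imported before cleavage.
3. Run an untagged reporter alongside. It should be almost completely cut, which shows that little intact protein is simply lingering in the cytosol.
4. Repeat with independent cultures. If all the tags come out nearly uncut or nearly fully cut, adjust protease expression in every strain together.

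The tag with the largest intact share is the fastest.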